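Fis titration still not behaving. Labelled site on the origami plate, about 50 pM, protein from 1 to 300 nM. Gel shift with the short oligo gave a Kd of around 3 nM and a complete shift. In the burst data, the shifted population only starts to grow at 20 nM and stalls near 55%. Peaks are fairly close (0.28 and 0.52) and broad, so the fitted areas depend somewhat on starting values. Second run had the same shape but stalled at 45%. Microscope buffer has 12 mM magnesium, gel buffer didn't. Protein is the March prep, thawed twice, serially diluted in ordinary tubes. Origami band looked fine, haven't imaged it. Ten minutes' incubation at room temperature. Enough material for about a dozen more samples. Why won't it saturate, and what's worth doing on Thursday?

My best bet is that Fis is being lost to tubes and to nonspecific sites on the origami, with magnesium weakening binding further. That explains the late onset, but a true plateau suggests something else too: either some plates have an incomplete or obstructed site, or the overlapping peaks are being misfitted. I wouldn't trust the difference between 45% and 55% yet.

Before Thursday, refit both runs with shared centres and widths, fixing the unbound peak from the protein-free sample. Plot mean E against concentration too, which checks for a plateau without fitting areas.

On Thursday, use a fresh aliquot if you have one, low-binding tubes and 0.1 mg/mL BSA. First repeat the oligo gel shift with and without 12 mM magnesium in the gel and buffers. Weak binding in both implicates the protein, while weak binding only with magnesium implicates the buffer.

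Then spend six samples on 0, 3, 10, 30, 100 and 300 nM, rereading the 30 nM after forty minutes to check equilibration. If available, titrate the labelled duplex without origami in the same buffer. Use it to locate the bound peak too, since protein and origami together may add background at intermediate E that skews the fitted areas. If the duplex saturates while the origami still stalls after refitting, save your remaining material and refold with more of the site strands, or move the site further from the plate. Imaging can wait, since it's unlikely to reveal such a local defect.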